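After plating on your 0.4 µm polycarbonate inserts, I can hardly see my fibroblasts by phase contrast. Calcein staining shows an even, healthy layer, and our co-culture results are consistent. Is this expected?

Yes, this is expected. Polycarbonate membranes with 0.4 µm pores are translucent, and their many pores scatter the light that phase contrast relies on. Thin, well-spread cells such as fibroblasts are especially hard to pick out against that background. An even calcein signal and consistent co-culture results indicate that your cells are attached and viable, so there is no need to change your protocol.

For routine monitoring, seed a regular well alongside the inserts at the same number of cells per square centimeter. Growth on plastic won't match exactly, but it gives a useful daily guide to health and confluence. When you need to see the layer itself, keep using calcein AM on a spare insert, typically at 1 to 2 µM for 15 to 30 minutes.

For endpoint images, fix with 4% paraformaldehyde for 10 to 15 minutes, permeabilize, and stain with DAPI and fluorescent phalloidin. Cut out the membrane and mount it with the cells facing the coverslip, so that you aren't imaging through it. A small asymmetric notch helps you keep track of which side is which.

If watching live cells by phase contrast becomes important, choose clear polyester (PET) inserts with the same pore size. Check that they are specified as transparent, since high pore density PET is also translucent. Attachment and diffusion can differ between membranes, so compare the two side by side before switching. For a study already under way, I would stay with your current inserts.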